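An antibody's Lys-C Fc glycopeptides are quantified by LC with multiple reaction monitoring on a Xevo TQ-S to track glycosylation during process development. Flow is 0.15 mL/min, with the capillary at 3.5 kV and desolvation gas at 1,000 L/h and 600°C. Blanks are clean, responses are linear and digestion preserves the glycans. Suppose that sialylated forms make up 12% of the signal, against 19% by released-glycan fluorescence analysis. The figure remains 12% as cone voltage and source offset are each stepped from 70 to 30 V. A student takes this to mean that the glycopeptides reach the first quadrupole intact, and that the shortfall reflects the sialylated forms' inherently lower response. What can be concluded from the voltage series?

Clean blanks, linear responses and glycan-preserving digestion dispose of background, saturation and losses during the digest. That leaves a real response difference, which is plausible for sialylated glycopeptides, or loss of sialic acid before the first quadrupole.

Lowering cone voltage is the usual test for such loss because it reduces the energy of collisions as ions enter the vacuum. If those collisions were stripping sialic acid, dropping cone voltage and source offset from 70 to 30 V should have restored some signal share. The constant 12% argues against voltage-driven fragmentation over that range.

However, this demonstrates intact transmission only if those voltages supply the energy that does the damage. Here the spray first meets gas set to 600°C and 1,000 L/h, conditions suited to robust small molecules at considerably higher liquid flow. At 0.15 mL/min there is less solvent to absorb that heat, and the sialic acid linkage is labile. Any loss in the heated droplets or plume would occur upstream of the cone and give the same 12% at every voltage. A constant fractional loss would also preserve linearity. The stripped products would escape the sialylated transitions and could be counted as neutral glycoforms if they coelute.

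Thermal loss has not been shown, but it predicts the same observations as the student's explanation. Assigning a response factor now could conceal an avoidable loss that varies with source conditions.

The series therefore shows only that the shortfall is insensitive to these two voltages between 30 and 70 V. Before attributing it to response, I would ask for the same digest to be run at low voltages while desolvation temperature is stepped down toward 300°C, following absolute areas as well as proportions. Sialylated signal recovering relative to the neutral forms would implicate heating, while a steady 12% would make lower response much more credible.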